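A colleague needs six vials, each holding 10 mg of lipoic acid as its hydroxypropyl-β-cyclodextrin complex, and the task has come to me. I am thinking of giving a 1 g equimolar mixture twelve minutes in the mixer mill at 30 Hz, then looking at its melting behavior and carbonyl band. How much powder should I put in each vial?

A quick answer of 77 mg could leave each vial about a third short. This milling can yield drug-poor powder whose thermogram and spectrum still suggest success. I can't say whether the drug decomposes or clings to the jar and balls. Spray-drying an aqueous solution of the pair keeps essentially all of it, so I'll do that instead. Then I'll dissolve several portions, measure lipoic acid by HPLC, and divide 10 mg by the verified drug fraction. I'll fill to that weight and store the vials in darkness.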